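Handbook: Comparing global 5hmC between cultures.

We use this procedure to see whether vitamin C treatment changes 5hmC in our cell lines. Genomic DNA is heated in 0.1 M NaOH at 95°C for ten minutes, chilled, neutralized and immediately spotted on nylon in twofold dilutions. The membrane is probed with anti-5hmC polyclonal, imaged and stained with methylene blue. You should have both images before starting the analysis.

Reading antibody signal as hmC abundance is standard, but can mislead with duplex DNA, where hmC opposite unmodified C may go nearly unseen. Hot alkali has separated these strands, so the standard reading holds.

1. Subtract local background, because membrane haze inflates weak spots.
2. Keep dilutions where signal scales with DNA, because saturation hides differences.
3. Divide by methylene blue intensity, because loading varies.
4. Report treated-to-control ratios from independent cultures on the same membrane, because exposures differ between blots. No correction for the opposite strand is needed.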